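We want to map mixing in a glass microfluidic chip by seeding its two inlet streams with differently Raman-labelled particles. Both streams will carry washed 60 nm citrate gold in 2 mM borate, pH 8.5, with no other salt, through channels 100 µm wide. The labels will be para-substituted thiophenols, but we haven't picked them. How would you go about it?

Salt-induced clumping is the usual fear with gold, but your buffer is too dilute for that. Repulsion can also be lost at the surface itself, whenever a new coating takes the place of the ions that provide it. Both of your labels will push off citrate, and they may leave quite different charges behind. If one population aggregates and settles in its syringe, that stream will be underrepresented and your map will show the wrong mixing ratio.

Which labels do this is an empirical matter. Stability rises with the substituent's Hammett constant, and being water-friendly is no protection. The donors hydroxy and amino precipitate the gold quickly, and methoxy can look acceptable until it is centrifuged. Electron-withdrawing groups keep the particles negative.

So begin with strongly positive σp, and seek spectral separation within that set. Nitro (0.78) and cyano (0.66) give well-spaced bands at 1336 and 2225 cm⁻¹. Coat fresh, separate batches with 2 µL of 2 mM reporter in acetonitrile per millilitre of buffered gold, mix for five minutes, then pellet and resuspend in your borate. Fill the syringes once both batches prove red and match the 539 nm absorbance of an uncoated portion given the same wash.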